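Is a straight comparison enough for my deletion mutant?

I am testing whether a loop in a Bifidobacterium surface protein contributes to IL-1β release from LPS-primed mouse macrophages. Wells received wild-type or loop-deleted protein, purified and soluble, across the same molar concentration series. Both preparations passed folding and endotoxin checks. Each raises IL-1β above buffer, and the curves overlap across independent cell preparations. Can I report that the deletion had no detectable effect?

Yes, the ordinary dose-response comparison fits your experiment.

Equal input becomes misleading when macrophages receive whole bacteria. A deletion can change how many are swallowed, especially after opsonization, so a larger intracellular dose can disguise weaker induction by each organism. Those experiments need uptake measurements, backed by a verified block or matched loads. You added purified, soluble proteins at known molar concentrations, so there is no bacterial load to differ between your groups.

Fit both concentration series with the same model, treating each independent cell preparation as a biological replicate and preserving the pairing. Average the technical wells within each preparation. If the curves reach a plateau, report the ratio of half-maximal concentrations and the difference in maximal release, each with a confidence interval. Otherwise, compare responses across the concentrations you tested. Show the buffer control alongside them.

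Provided those intervals exclude a difference you would care about, write that deleting the loop had no detectable effect on IL-1β release from primed mouse macrophages over that concentration range.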